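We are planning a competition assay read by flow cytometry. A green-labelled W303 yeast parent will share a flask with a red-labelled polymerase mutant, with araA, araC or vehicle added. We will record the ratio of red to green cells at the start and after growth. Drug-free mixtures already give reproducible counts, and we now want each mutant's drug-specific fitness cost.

The colour ratio shifts when drug enters cells, is converted to triphosphate and slows one competitor more than the other. With exponential growth and red-to-green ratio R, the growth-rate difference is s = ln(Rfinal/Rinitial)/t. The drug-specific effect is s(drug) − s(vehicle).

At low doses, that effect is roughly proportional to the active nucleotide level multiplied by the difference in vulnerability. Yeast scarcely adds the first phosphate to either drug, so the product stays near zero even for a vulnerable mutant. Importing more nucleoside leaves that block in place, and a transporter with deoxycytidine kinase alone may still activate little araA.

It follows that both competitors should receive human adenosine kinase and human deoxycytidine kinase. Integrate the pair at LEU2, make the strains prototrophic, and grow them in defined medium without thiamine, adenine, uracil or leucine, where their own transporters suffice.

Confirm matching kinase levels by blot, since unequal activation also shifts R. Plate doses may not transfer to flasks, so titrate from about 10–20 μM until an engineered Pol δ proofreading mutant declines while the parent grows well.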